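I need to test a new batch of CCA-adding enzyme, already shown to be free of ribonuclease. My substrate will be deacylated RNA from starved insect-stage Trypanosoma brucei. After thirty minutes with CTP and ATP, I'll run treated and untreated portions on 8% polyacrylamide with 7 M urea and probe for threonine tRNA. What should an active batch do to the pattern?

Degradation would be most people's concern, but this batch has passed its ribonuclease test.

My concern is that I'm predicting the direction of a shift from a tiny addition to a compact molecule. Where structure survives electrophoresis, adding residues might change the shape enough to speed a molecule up. If I insisted on seeing an upward shift here, I could discard a perfectly good enzyme.

For this tRNA and gel, the tailless form is known to run above the intact form, though folding is only the suspected cause. An active batch should therefore drain the upper band into the lower one, even as it adds three nucleotides. I'll put deacylated RNA from fed cells alongside to mark the mature position. To identify the product by its 3′ end, I'll also ligate an adapter with a splint requiring the complete CCA. The lower band should shift, and a larger share of the tRNA should be ligatable after enzyme treatment.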